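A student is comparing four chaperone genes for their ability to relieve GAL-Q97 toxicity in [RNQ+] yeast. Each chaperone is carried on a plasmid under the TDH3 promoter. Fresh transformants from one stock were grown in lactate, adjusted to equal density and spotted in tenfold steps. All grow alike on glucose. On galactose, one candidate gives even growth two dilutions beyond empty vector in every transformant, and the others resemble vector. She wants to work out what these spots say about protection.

Begin with what makes a spot. If the first drop holds N viable cells and a fraction f can grow on galactose, a drop diluted k times tenfold yields about N × f / 10^k colonies.

The fraction f depends on how much protection a cell has when Q97 aggregates, which takes a few hours. If the suppressor also had a GAL promoter, it would start accumulating only on the plate. Then f could be tiny even for an active gene, and an overnight galactose preculture would be warranted to reveal uniform rescue.

Here the promoter is TDH3, which is constitutive. Each chaperone has been made throughout growth in lactate, so that delay is absent and the direct spots can be read as usual.

Matching glucose growth shows that N is comparable. Similar colony numbers two dilutions further along therefore imply that f is roughly a hundred times larger. She should score that candidate as a suppressor and the others as showing no detectable rescue under these conditions, then confirm the hit by retransformation and check Q97 expression.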